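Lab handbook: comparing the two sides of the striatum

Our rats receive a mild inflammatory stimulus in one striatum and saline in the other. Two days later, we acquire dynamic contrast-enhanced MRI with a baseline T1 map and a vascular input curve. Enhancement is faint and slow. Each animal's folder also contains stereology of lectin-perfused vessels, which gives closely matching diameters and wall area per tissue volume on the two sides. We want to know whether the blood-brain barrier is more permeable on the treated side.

Use the ordinary paired comparison of Patlak slopes.

The slope, PS, approximates permeability multiplied by vessel surface. It can mislead when regions differ in surface, as grey and white matter do, or when a lesion has fewer, wider vessels. In those cases we report contrasts with and without plasma volume (vp) as a covariate, remembering that volume does not measure surface. Here, stereology shows that the surfaces match, so a difference in PS can be read as a difference in permeability.

1. Draw matching masks in both striata, leaving out the needle tracks and cerebrospinal fluid. Puncture damage and fluid from the neighbouring ventricles can both distort a small leakage signal.
2. Convert signal to concentration using the T1 map, then average the curves within each mask. Averaging first gives a steadier fit when enhancement is faint.
3. Fit Ct(t) = PS × ∫Cp dt + vp × Cp(t), where Ct and Cp are tissue and plasma concentrations and the integral runs from injection to time t. This separates leaked contrast from contrast still inside vessels.
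4. Inspect the residuals. The model assumes slow leakage with negligible return to blood, and systematic curvature warns that this may have failed.
5. Subtract control PS from treated PS for each rat and plot the differences. If they are roughly normal, run `t.test(d$PS_treated, d$PS_control, paired = TRUE)`. Pairing matters because both measurements share an animal and an input curve.
6. Report the mean difference and its 95% confidence interval, together with each side's PS, vp and wall area. Readers can then see why the slopes are comparable.

A clearly positive difference supports higher permeability on the treated side. Adding vp as a covariate is unnecessary, since it would bring in a noisy stand-in for something we have already measured.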